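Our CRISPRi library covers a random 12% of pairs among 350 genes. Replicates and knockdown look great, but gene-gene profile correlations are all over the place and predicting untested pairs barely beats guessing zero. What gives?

Your sampling is most likely too sparse and scattered. At 12% coverage, each gene has about 42 measured partners, but any two genes share only about five, because random overlap shrinks with the square of coverage. Correlations from five points swing wildly however good the measurements are, so predictions probably borrow from the wrong genes. Strong interactions are also rare, so most genes have just a few for a model to learn from, and zero is a hard baseline to beat.

To check, plot each correlation against its number of shared partners, then repeat with shuffled scores. Similar funnels point to sampling. Also confirm that your replicates agree on interaction scores after subtracting single-gene effects, since raw fitness can agree beautifully while the residuals are noise. If those disagree, you need more cells per construct or more guides as well.

For the next library, cross all 350 genes against the same 40 to 50 query genes. That is about 13,000 to 16,000 pairs, roughly twice your current 7,300, and gives every comparison a shared set of partners. Pick queries at random, or from different pathways with moderate fitness defects and several strong interactions. If size is fixed, use about 20 queries, or test all pairs among 120 priority genes. A panel can predict better than scattering when half or more of pairs go unmeasured, but this may not hold everywhere. Before ordering, mask a comparable dense map both ways at your planned coverage and compare predictions. Include a few hundred random pairs outside the panel for validation.

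Meanwhile, your strong measured interactions remain usable, and pooling scores by known complex or pathway may reveal structure. Judge predictions by how well they recover held-out strong interactions, because overall error mostly reflects the near-zero majority.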